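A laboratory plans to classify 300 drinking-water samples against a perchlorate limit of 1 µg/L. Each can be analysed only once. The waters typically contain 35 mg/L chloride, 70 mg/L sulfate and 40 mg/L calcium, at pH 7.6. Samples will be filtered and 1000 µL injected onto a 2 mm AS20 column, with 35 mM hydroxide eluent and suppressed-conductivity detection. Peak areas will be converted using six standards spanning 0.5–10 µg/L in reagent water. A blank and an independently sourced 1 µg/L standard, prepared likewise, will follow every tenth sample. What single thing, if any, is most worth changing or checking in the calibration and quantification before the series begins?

The standards bracket the limit, and the independent standard will expose a faulty stock or drifting response. However, every calibrant and check is in reagent water, whereas each sample carries about 100,000 times more chloride and sulfate by mass than perchlorate at the limit. The calibration transfers only if that background leaves the measured area unchanged.

Gross overload is unlikely. A 1000 µL injection delivers about 1 µeq of chloride and 1.5 µeq of sulfate, plus a probably similar amount of bicarbonate, against a column capacity of several tens of microequivalents. Perchlorate is strongly retained and should still focus adequately. Calcium could gradually foul the column or suppressor, but a lasting loss of response would also appear in the periodic standards. The sample pH is immaterial in 35 mM hydroxide.

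Integration is harder to dismiss. The major anions produce an enormous early conductivity signal, and the tiny perchlorate peak may elute on its tail, somewhat broadened or shifted. In the standards, the same peak sits on a nearly flat baseline. Using area compensates for broadening only while the whole peak is captured, and a sloping baseline makes its edges easy to lose, although laboratories differ on whether perchlorate actually reads low at ordinary anion levels. The bias may be small in these moderately mineralised waters, but its size cannot be calculated from their composition. A loss of 20%, for illustration, would make a sample at 1.2 µg/L pass while every blank and check standard remained satisfactory, and no repeat analysis could correct it.

The main risk is therefore an undetected matrix bias at the decision limit, and the check worth making beforehand is recovery of 1 µg/L perchlorate in representative water. Replicate spiked and unspiked portions, from a separate supply or a synthetic equivalent, should be filtered and integrated exactly as the samples will be. If the difference reads as 1 µg/L within the required tolerance, the reagent-water calibration can stand. Otherwise, the standards should be prepared in that matrix.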